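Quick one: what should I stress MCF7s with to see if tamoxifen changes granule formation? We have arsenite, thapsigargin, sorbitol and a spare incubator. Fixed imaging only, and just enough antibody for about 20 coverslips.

Use arsenite, as it's the most reproducible, but start low. Blocking hormone signalling can lower the threshold for granule formation, which strong stress hides. That's less certain for tamoxifen than for antiandrogens in prostate cells, so pilot 20, 50, 100 and 500 µM for 60 minutes, with and without tamoxifen (eight coverslips). For pretreatment, 1 µM 4-hydroxytamoxifen for 24 hours is a reasonable start.

Pick the lowest dose giving clear granules with tamoxifen while vehicle stays at background. If none does, use one where vehicle cells respond, which can also reveal a decrease. Vehicle and tamoxifen, each unstressed and at that dose, over three independent runs takes the other 12.

Thapsigargin (1 µM for an hour, titrated down likewise) is better if your question is specifically about endoplasmic reticulum stress. I'd skip sorbitol and heat shock here.

Staining coverslips face down on 30 µL drops on Parafilm will stretch the antibody.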